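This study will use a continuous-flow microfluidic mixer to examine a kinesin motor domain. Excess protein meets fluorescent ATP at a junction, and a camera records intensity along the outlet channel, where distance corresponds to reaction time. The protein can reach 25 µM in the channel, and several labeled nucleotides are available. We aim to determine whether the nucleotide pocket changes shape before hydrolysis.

Label selection will rest on product occupancy. A diphosphate that escapes promptly after cleavage loses its enhancement over the same stretch of channel where a rate-limiting shape change adds signal. Even the brightest label could then yield a level profile.

For each diphosphate, we will fit kobs = kon[diphosphate] + koff, confirm koff by ADP displacement, and compute Kd = koff/kon. Occupancy is approximately 25/(25 + Kd), so 90% requires a Kd below about 2.8 µM. We will adopt the best-retained candidate whose triphosphate is cleaved and binds several times faster than the subsequent step, using no more than 5 µM. Flowing its diphosphate with protein will provide the expected final intensity.

Cleavage and phosphate release will be timed separately, by quench-flow and biosensor. Because equal rates cannot establish sequence, an earlier shape change will be assigned only if the phase persists with matching ATPγS, verified as essentially uncleaved at the outlet. Its rate must saturate with protein, and it must appear with a single-isomer label.

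Without adequate occupancy, we will fit dissociation explicitly and regard level profiles as inconclusive.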